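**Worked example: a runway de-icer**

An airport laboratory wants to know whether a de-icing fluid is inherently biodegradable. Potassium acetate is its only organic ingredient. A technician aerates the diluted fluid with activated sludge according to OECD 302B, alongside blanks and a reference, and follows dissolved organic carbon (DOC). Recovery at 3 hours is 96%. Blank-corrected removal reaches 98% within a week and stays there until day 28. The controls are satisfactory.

The usual approach reads DOC removal as biodegradation, and its flaw is that carbon also leaves solution by sticking to sludge or glass. This matters for polymers and other potentially sorbing chemicals. A polymer can remain dissolved at 3 hours and later release fragments that sorb, producing a convincing decline with little mineralization. Such materials need oxygen uptake and DOC measured in the same sealed bottles at inherent-test sludge loading.

Here, however, all the test carbon is acetate. This small, very soluble ion has negligible affinity for sludge, does not evaporate appreciably at neutral pH, and enters central metabolism directly. It releases no persistent fragments that could sorb later, so the ordinary calculation applies:

Removal (%) = 100 × [1 − (final test DOC − final blank DOC)/(3-hour test DOC − 3-hour blank DOC)].

The result of 98% comfortably exceeds the customary 70% criterion for DOC removal. The laboratory should report the de-icer as inherently biodegradable and attach the curve and control data. No additional respirometry is needed.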